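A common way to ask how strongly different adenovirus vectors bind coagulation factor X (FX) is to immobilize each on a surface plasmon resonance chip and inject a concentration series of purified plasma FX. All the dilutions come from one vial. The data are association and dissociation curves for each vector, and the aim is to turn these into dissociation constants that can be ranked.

Each curve reflects everything injected, and plasma FX can carry active factor Xa. This protease disturbs measurements on some adenovirus types but not others. An observed difference therefore equals the true difference plus the difference between two type-specific errors, which sharing a vial cannot cancel.

It follows that you must eliminate the activity itself. Incubate the FX for every vector with 125 µM GGACK, a covalent Xa inhibitor, for 30 minutes on ice, then dialyze before measuring. The evidence is only practical observation, so gauge the error by comparing inhibited and mock-treated FX on fresh surfaces.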